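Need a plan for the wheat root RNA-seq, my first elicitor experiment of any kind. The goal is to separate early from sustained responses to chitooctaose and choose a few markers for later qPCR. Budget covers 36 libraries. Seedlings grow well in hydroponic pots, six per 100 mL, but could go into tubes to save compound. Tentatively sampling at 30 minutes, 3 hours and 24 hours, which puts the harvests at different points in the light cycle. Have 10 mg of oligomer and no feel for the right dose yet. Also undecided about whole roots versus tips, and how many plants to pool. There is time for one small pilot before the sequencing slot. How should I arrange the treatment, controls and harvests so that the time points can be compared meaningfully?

Use mock and chitooctaose at each of your three times, with six independent pots per combination, giving 36 libraries. Stagger treatments so all harvests fall at the same time of day, and compare each with its own mock.

- Keep the pots. At 1 µM, eighteen need only about 3 mg.
- Pilot mock, 10 nM, 100 nM and 1 µM at 30 minutes and 3 hours, using qPCR of a few defence genes such as WRKYs and PAL. Take the lowest dose giving nearly full induction at both times.
- Root chitinases may deplete the oligomer, making sustained responses look transient. Check pilot medium over 24 hours by MALDI-TOF. If loss is substantial, top up regularly, mocks with vehicle, or interpret the treatment as a pulse.
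- Refresh the medium well beforehand, then add oligomer or vehicle without lifting plants.
- Pool all six plants per pot and freeze immediately. Use whole roots unless tips are your particular interest.
- Run randomised, complete blocks over three days, and test the treatment by time interaction.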